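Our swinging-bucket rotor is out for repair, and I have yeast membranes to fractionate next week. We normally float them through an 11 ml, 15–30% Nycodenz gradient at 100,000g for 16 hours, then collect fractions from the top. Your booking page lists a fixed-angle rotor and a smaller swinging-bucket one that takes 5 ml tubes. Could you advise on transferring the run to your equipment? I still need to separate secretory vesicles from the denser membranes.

Use the smaller swinging-bucket rotor. Keep the 15–30% gradient and scale every layer, including the dense sample at the bottom, to about 45% of its usual volume. Reduce the membrane load to match, using extra tubes if needed, and fill thin-wall tubes to within 2–3 mm of the rim.

Spin at 100,000g for 16 hours at 4°C with minimal braking, recalculating the rpm for this rotor. The shorter path should reach equilibrium sooner, with bands at the same densities.

Collect the usual number of fractions from the top, and locate your vesicles by refractive index and marker blots, since fraction numbers may shift. If the peaks overlap, load less and take smaller fractions. The fixed-angle rotor is a workable fallback for larger loads, though wall contact can smear bands.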